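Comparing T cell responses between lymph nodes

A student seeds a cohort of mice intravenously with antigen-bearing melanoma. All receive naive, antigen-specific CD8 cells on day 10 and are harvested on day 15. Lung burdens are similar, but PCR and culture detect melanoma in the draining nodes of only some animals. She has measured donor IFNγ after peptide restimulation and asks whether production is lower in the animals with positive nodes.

Compare the groups directly, reporting the difference in per-mouse IFNγ-positive fractions with a confidence interval, and describe it as an association.

Such comparisons mislead when the clear nodes come from freshly injected mice, whose strong response is probably an injection artifact. Established nodules can activate CD8 cells yet yield few effectors without invasion or progressive growth. Here every tumor was ten days old at transfer, so no timing correction is needed.

Because laboratories report differing results, inspect the clear-node values to see how well this model primes.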